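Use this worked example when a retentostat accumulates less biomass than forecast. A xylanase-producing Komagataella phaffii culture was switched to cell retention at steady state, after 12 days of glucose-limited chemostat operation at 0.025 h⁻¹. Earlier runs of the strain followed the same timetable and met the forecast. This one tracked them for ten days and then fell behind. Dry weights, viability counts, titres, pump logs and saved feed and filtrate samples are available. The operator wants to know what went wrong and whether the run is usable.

1. Read the chemostat dates. A prolonged slow chemostat can raise later maintenance and lower viability and biomass yield, so it is a suspect whenever a disappointing run was held longer than its references. Here 288 hours at 0.025 h⁻¹ gives about seven volume changes, just as in the earlier runs. Duration does not explain the shortfall, so continue with ordinary troubleshooting.

2. Examine the filtrate by microscopy and plate a fresh sample. A leaking filter removes biomass, and a model that assumes full retention will misread the loss as higher maintenance. Pay particular attention to samples from around day ten.

3. Assay the saved feeds and verify flow and working volume. With negligible production and death, viable biomass approaches D × CS/mS, where D is perfusion rate, CS is feed glucose and mS is maintenance. A feed that is a tenth too weak therefore lowers the plateau by a tenth.

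4. Multiply each dry weight by its viable fraction. The filter retains dead cells, which add mass but consume no glucose. If viability dropped, inspect the oxygen, pH and temperature records for that period.

5. Refit the run with the verified glucose supply, allowing for death. Use qS = μ/YXS + mS + qP/YPS, where qS and qP are uptake and production per viable biomass, μ is growth rate, and YXS and YPS are maximum biomass and product yields. The product term prevents xylanase synthesis from being counted as maintenance.

6. Recalculate the forecast from the strain's slow-chemostat parameters and the verified supply. If the gap closes, a feed error accounts for it and the run can be reported with that correction. If cells leaked in unknown amounts, use only the data from before the leak. If nothing turns up, repeat the run on the existing timetable, which needs no change.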